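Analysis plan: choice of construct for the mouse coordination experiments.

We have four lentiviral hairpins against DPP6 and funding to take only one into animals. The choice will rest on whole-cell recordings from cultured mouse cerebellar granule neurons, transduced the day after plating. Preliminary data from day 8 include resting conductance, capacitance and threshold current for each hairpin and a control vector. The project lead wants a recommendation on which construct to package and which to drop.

The usual approach would be to normalise the day 8 conductances to capacitance and drop hairpins that resemble same-day controls, but this could discard a working construct. At 8–10 days these neurons are still changing electrically. They stabilise at about two weeks, when DPP6 knockdown changes conductance much more. Matched controls correct for drift but cannot recover an effect that has not developed.

Selection will therefore use new recordings from days 14–18 after plating, with all conditions interleaved. Controls must first show strong repetitive firing without sodium channel blockers, and no daily trend in resting potential or input resistance. Any shortage of cells will be met with additional preparations.

The primary outcome will be G = ΔI/ΔV from small steps near rest. Effective hairpins should lower G and depolarise cells without changing capacitance. Those reaching a common floor will count as tied, and our choice must pass rescue with hairpin-resistant DPP6.

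The timing evidence is qualitative and does not show that rankings change with age. We will report day 8 separately and exclude no construct on that basis.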